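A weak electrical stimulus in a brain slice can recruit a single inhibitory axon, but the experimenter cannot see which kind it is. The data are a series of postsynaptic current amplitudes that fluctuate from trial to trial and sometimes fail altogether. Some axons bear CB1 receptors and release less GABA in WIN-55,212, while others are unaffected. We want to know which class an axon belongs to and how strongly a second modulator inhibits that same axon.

The usual approach applies WIN to steady state, for 10 minutes or more, after which it washes out poorly. The second drug then meets either a depressed synapse or, following antagonist reversal, blocked receptors.

Consider what each measurement requires. Mean amplitude is A = Npq, for N release sites, release probability p and quantal size q. WIN lowers p, so failures belong in the average. Classification requires only that A fall beyond the variation among equally long baseline windows. Further exposure is unnecessary and probably loads the tissue with lipophilic drug. The second measurement requires that A recover, which favors brief exposure and rapid removal.

Hence, perfuse submerged 300 µm slices at 10-12 ml/min and 32 °C, record 5 baseline minutes, and apply 1 µM WIN for just 2 minutes. Expect sensitive inputs to reach roughly 0.6 of baseline. Wash without antagonist for about 5 minutes, adding the second drug only after stable recovery.

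These settings are empirical and lightly tested. Verify washout in pilot recordings before altering any of them.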